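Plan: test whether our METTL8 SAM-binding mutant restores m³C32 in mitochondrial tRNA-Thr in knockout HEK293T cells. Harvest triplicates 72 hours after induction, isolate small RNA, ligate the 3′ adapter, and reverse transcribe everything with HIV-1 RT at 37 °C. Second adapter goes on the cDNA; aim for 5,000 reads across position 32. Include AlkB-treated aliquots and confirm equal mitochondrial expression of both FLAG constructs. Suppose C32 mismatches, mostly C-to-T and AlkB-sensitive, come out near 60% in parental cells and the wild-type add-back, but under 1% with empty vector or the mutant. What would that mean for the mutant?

A drop from 60% to under 1% looks like absent methylation, but I am reading a polymerase's errors, so I need to ask whether methylated molecules could be hiding in the mutant sample. m³C disrupts base pairing and can stop reverse transcription, and stopped cDNAs would not count as mismatches across position 32. However, the same HIV-1 RT under the same conditions gives a strong, AlkB-sensitive signal in parental cells and the wild-type add-back. It plainly reads through this modification and marks it. Stops or correct incorporation could make 60% an underestimate of occupancy, but they would not erase the signal in just one add-back.

Could a neighbouring modification change that behaviour? Mitochondrial tRNA-Thr carries t⁶A37, which the enzyme meets before C32. To mislead me, though, the mutant would have to restore m³C while also altering the template so that virtually every methylated copy became invisible. Both constructs are in the same knockout background, and I see no credible way for a SAM-site substitution to do that.

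Timing and depth do not offer an escape either. Seventy-two hours is enough for wild-type protein to reach the parental level, so the tRNA pool is accessible within that window. At 5,000 reads, I am comparing about 3,000 mismatches with fewer than 50, in triplicate. A trace of activity could lie within the background, but a substantial partial rescue could not.

That leaves the possibility that the protein never reaches its substrate. Confirming equal mitochondrial expression of the FLAG constructs deals with poor production, degradation and failed targeting. The substitution might disturb local folding or tRNA contact as well as SAM binding, but that concerns why it fails, and my question is whether it restores the mark.

With those numbers, I would conclude with high confidence that the mutant does not detectably restore m³C32 in mitochondrial tRNA-Thr under conditions where wild-type METTL8 restores it fully, as expected for loss of methyltransferase activity. I will run the experiment as written.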